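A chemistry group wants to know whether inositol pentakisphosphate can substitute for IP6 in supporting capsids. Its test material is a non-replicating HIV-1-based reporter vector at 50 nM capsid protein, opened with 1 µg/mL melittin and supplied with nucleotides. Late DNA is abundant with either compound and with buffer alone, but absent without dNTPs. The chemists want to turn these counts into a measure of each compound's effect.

Suppose a fraction f of active cores stays protected regardless of supplement, perhaps by residual membrane. The others finish synthesis with probability a when supplemented and b otherwise. The measured ratio is R = [f + (1 − f)a]/[f + (1 − f)b]. As f approaches one, R approaches one despite abundant DNA.

This model is unproven, but such masking can occur below about 2.5 µg/mL melittin. Therefore, test 1–20 µg/mL with and without 40 µM IP6. Compare compounds where R plateaus high and supplemented yield remains strong, likely near 10 µg/mL.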